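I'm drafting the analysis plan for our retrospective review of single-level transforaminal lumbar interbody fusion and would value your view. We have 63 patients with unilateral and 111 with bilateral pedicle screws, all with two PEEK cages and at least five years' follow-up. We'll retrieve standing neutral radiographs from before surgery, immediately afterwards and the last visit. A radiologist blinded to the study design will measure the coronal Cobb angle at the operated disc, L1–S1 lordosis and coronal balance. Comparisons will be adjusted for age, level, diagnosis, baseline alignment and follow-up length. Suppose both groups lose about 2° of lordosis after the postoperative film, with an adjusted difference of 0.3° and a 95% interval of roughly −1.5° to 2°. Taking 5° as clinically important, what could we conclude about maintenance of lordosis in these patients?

Let's put the interval beside our threshold. It runs from −1.5° to 2°, and we care about 5° in either direction. To change the conclusion, we would need a hidden bias of at least 3° between the groups.

Could the reading supply that? Lordosis measurements commonly vary by roughly 3–5°, and a change score includes error from two films. But random error is already in the scatter that produced our interval, and it doesn't systematically pull a difference in means towards zero. A reader's consistent offset cancels when we subtract one film from another. The radiologist can see the screws, but would have to mismeasure change by several degrees in just one group, which is unlikely with the same endplate landmarks.

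Next, we are measuring L1–S1 after fusing one level. Neighbouring discs can compensate for local settling, so the operated segment could lose some angle while total lordosis holds. That leaves our overall result intact, but a claim about the segment itself would need its own sagittal measurement, which we could take from the same films.

Finally, surgeons chose the fixation, and we included only patients with five years' follow-up. Our adjustments cover the main likely imbalances, and a remaining 3° bias would take a lot. For example, an extra tenth of one group would need to have an unobserved loss of about 30°. We should still report revisions and exclusions, because our result describes those who were followed.

So we can conclude that, in these patients, overall lumbar lordosis was maintained similarly with unilateral and bilateral screws over at least five years. Both groups lost about 2° on average, and the interval excludes a clinically important 5° difference. That is positive evidence of equivalence on this measure, although it doesn't establish equal fusion rates or clinical outcomes.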